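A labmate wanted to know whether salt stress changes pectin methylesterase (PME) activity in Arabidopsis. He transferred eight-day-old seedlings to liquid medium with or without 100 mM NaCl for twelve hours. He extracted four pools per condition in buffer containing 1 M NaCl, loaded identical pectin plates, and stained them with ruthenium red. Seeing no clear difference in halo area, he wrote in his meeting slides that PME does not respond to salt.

The slide should say only that extractable activity did not detectably change. Salt appears to act by stimulating PME already in the wall. His extraction exposed both groups to concentrated NaCl, and his plates then gave them identical conditions, so such stimulation could not show up.

He should repeat the extraction with 500 mM KCl and, most importantly, test each pool on gels cast with and without 100 mM added NaCl. Wells should receive 5 µg protein in the same buffer volume, and each gel needs a boiled control. The informative comparison is between halos from a single extract.

He also needs evidence from the seedlings themselves. He can boil their alcohol-insoluble residue in water, spot 5 µg of the released sugar, and probe with 2F4, supported by LM18. A 24-hour harvest should make de-esterification easier to see.

Bigger halos with salt, plus wall de-esterification that calcium or epigallocatechin gallate co-treatment reduces, would point to activation of existing enzyme. Activation inside the plant would still be an inference, with no tissue or isoform identified.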